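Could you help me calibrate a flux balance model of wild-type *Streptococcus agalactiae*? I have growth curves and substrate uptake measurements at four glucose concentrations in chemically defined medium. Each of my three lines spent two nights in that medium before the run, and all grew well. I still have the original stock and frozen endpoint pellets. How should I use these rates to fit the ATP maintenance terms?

First establish whose rates you have. Two nights in defined medium can enrich mutants of *fabT*, which encodes the repressor of fatty acid synthesis. Any growth advantage would be absorbed into your maintenance terms, and the model could fit well while misdescribing the wild type.

Amplify *fabT* directly from the pellets and the stock, and compare Sanger traces. At a double peak, the mutant fraction is approximately mutant height/(mutant height + wild-type height). Overlapping sequence from one position onward suggests a frameshift. Your strain and recipe may behave differently, as the evidence for this selection is narrow, but clean traces can hide several variants each under 15–20%.

For calibration, I would collect fresh data. Grow three colonies overnight in Todd Hewitt, subculture in the same broth to OD600 0.4, and keep reference pellets. Wash twice in sugar-free defined medium and start the assay at 0.05. Fit the linear stretch of ln(OD) after the first doubling or two, measuring uptake over that same interval. Check *fabT* in the inocula and endpoints, then fit maintenance using cultures that still read as wild type.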